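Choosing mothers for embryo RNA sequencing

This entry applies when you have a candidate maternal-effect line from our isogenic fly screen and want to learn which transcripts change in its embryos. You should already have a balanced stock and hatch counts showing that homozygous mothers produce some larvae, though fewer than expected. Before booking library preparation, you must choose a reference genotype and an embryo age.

1. Cross mutant, balancer-sister and unmutagenized parental females to the same wild-type stock. Both controls matter because inbred parents can be subfertile, while sisters mask recessive background defects.
2. Score 300 to 400 eggs each after 48 hours at 25°C, comparing controls first. A failing parent could fill your reference libraries with arrested eggs.
3. DAPI-stain at least 150 eggs per cross, fixed about 50 and 90 minutes after laying, and assign mitotic cycles. Similar hatch rates can conceal different failures.
4. Fit an ordinal logistic regression of cycle on genotype and collection time. To allow for three comparisons, test ascending pairwise P values against 0.0167, 0.025 and 0.05, stopping at the first failure.
5. Refit after removing the parent's arrest stage from every genotype, since this separates the defects. Record both fits and the fractions removed.
6. Proceed if the controls now agree and mutants differ from both. Use sisters as the working reference and sample before the delay widens, since stage affects transcripts. If mutants resemble the parent, outcross or rescue first, because background could explain everything.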